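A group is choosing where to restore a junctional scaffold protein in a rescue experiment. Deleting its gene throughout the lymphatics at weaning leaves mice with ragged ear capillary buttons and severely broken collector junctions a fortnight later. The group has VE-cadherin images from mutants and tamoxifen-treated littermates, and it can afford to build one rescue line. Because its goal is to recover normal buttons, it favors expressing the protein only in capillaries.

Question 1. Do the images justify that choice?

They do not. The choice assumes that a defect arises where it is seen. Severe collector injury can disorganize buttons in genetically intact capillaries within two weeks, without additional stress. A capillary rescue could therefore fail simply because the collectors remain broken.

Question 2. What should the group do before building the line?

It should delete the gene with a driver that targets collectors and spares capillaries, confirming the pattern with a reporter. It should then compare button length, spacing and orientation per mouse with tamoxifen-treated littermates, since spared mutant capillaries may themselves be abnormal. The indirect effect is known only from juvenile ear images, so the group should also check that collector damage comes first and that tracer drainage is impaired.

Question 3. How should the outcome guide the rescue?

If unrecombined capillaries develop ragged buttons, the rescue should include collectors. An additional local requirement would need testing by sparse or capillary-restricted deletion with healthy collectors. If buttons remain normal despite equally severe collector damage, capillary rescue becomes the better bet.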